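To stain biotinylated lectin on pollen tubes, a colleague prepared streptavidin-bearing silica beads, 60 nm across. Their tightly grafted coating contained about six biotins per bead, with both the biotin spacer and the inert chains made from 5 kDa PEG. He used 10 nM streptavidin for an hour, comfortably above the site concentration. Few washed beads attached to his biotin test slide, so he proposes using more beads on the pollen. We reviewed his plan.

Adding more of this batch would probably add mostly beads without protein. The spacer ends among equally long neighbours, which shield its biotin. On similarly coated gold, association can fall to around 10²–10³ M⁻¹s⁻¹. Putting 10 nM and 3,600 seconds into f = 1 − exp(−kCt) gives a few percent occupancy at best, despite the surplus protein.

Our main recommendation is to graft 3 kDa inert chains around the 5 kDa spacers. Micromolar streptavidin is the fallback if he cannot change the coat.

The figures for gold may not hold on silica, but his slide assay can settle the matter. He should add each type of bead slowly to stirred protein at 20, 200 and 2,000 nM, wash, and compare initial attachment rates at equal bead concentrations. Rates need a blocked-slide correction and must be well below the transport limit. The plateau for the shorter coat serves as the reference.

If attachment is proportional to loading, a batch at one tenth of that reference averages at most 0.6 proteins per bead. At least exp(−0.6), or 55%, would then be empty.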